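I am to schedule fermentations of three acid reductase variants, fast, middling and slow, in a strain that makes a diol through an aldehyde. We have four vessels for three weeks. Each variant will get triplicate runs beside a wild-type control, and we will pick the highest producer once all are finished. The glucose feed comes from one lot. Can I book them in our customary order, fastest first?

Giving priority to speed makes me pause, since pushing one step too far can reduce the final yield. A fast reductase probably can flood cells with aldehyde, so a slow one that seems unexceptional in flasks may do better in a fermenter. That could well happen here.

To mislead our choice, though, the preference for speed would have to keep the slow variant out of the vessels. It gets three runs regardless, and nothing is decided until they are done. If it is best, we will learn that in week three. I will book fast, middling and slow, in that order.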